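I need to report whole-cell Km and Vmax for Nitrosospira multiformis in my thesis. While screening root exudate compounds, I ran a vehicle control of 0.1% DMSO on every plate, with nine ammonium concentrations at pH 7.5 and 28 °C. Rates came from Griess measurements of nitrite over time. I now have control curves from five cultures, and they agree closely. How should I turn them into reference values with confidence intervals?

Those curves describe cells exposed to DMSO, and your reference values will require a fresh run without it. A 0.1% dose can leave growth untouched while depressing both apparent Km and Vmax by something like a tenth to a third. N. multiformis appears to respond more strongly than Nitrosomonas europaea. Close agreement cannot reveal this, because all five cultures had the same exposure.

First, fit the existing curves and record the estimates as "measured in 0.1% DMSO, probably low." Do not scale them up. The effect is inconsistent across laboratories, and you need to find out whether it occurs in yours.

Second, raise about four independent cultures. After washing, split each into a solvent-free portion and a 0.1% DMSO portion. Extra portions at 0.05% and 0.2% will show any dose dependence.

Third, assay the portions together at your usual pH and temperature, making sure each curve reaches its plateau. A shared drop in the two parameters is almost invisible at low ammonium.

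Fourth, fit every curve individually with v = Vmax × S/(Km + S), stating whether S means total ammonium or free ammonia. To convert to free ammonia, multiply by 1/(1 + 10^(9.15 − 7.5)), which is about 0.022.

Fifth, divide each culture's DMSO estimate by its solvent-free estimate, separately for Km and Vmax. Take logs, compute mean ± t × SD/√n, and back-transform the limits. Four pairs require t = 3.18 for 95% coverage. Your screening controls qualify for reuse only if both intervals fall wholly within a preset tolerance, for example 10% either way. Merely including 1 is insufficient.

Finally, give the solvent-free means and their 95% intervals as your thesis values, counting cultures as the replicates. Those intervals express precision, so present the solvent ratios in their own column.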